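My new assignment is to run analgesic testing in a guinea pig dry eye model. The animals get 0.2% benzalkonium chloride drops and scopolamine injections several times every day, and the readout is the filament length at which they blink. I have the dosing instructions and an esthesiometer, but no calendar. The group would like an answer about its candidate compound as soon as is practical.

A rushed answer could say that a useful compound makes pain worse. If I took baselines around day 10, I would be measuring damaged corneas that feel almost nothing. They swing to hypersensitivity by day 21 even under continued dosing, and I might blame the compound for that rise. I could equally mistake the numbness for permanent nerve loss and abandon the model.

So I will collect pre-induction values, keep saline controls, and wait until day 21 for the baseline. Veterinary oversight and humane endpoints must be settled before any ulcers appear.

To assign groups, I need mostly resolved ulcers and edema, ongoing staining and low tear output, and responses to longer filaments than in controls. Failing that, I will check welfare and measure later. Those checks matter because the timing is known only from small groups of albino males.

Treatment will occupy days 22–35, with both inducers maintained. I will believe in analgesia if treated thresholds head toward normal, concurrent vehicle animals stay hypersensitive, and the treated corneas look no worse.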